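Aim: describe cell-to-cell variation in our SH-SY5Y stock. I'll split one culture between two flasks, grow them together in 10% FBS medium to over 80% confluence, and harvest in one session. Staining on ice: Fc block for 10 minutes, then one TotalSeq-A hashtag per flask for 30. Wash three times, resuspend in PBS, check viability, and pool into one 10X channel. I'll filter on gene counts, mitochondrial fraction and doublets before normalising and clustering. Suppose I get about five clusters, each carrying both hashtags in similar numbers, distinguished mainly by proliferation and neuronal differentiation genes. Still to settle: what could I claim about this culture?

The cells begin in one culture and are separated only for growth and staining. A difference between flasks could alter expression, but to create a false subpopulation it would have to produce a cluster dominated by one hashtag. Every cluster instead carries both in similar numbers, and capture and library preparation are shared. A flask effect is therefore a poor explanation.

At harvest, some material can be left behind. SH-SY5Y cultures contain floating cells that leave with discarded medium, while firmly attached cells may remain after brief dissociation. Washing and filtering then remove fragile or damaged cells. These losses would affect both hashtags equally and could shift the proportions or hide a minority, but they would not create proliferation and neuronal programmes among the survivors. Collecting the floating cells and inspecting the emptied flasks would limit the loss.

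The RNA could also change between harvest and capture. However, staining on ice largely suppresses new transcription, and a handling artefact would mainly appear as FOS, JUN and heat-shock expression or poor RNA quality. It would have to dominate the marker lists to overturn the interpretation, and here it does not. At the last step, clustering divides the remaining variation into groups whose number depends partly on the resolution chosen.

The supported claim is that this culture, grown in 10% FBS to high confluence, is transcriptionally heterogeneous, mainly in proliferation and neuronal differentiation gene expression, with the same states recovered from both sister flasks. About five clusters is a reasonable summary, with sizes given as fractions of recovered cells. These may include cell-cycle phases and positions along a continuum, so the result does not establish five stable subtypes or the presence of mature neurons.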